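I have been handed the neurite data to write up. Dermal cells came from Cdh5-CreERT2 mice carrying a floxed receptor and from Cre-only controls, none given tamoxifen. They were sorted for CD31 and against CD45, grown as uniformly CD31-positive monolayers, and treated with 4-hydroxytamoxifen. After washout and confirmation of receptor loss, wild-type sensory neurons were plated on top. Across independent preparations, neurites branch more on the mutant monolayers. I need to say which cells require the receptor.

A conditional phenotype arises from whichever cells contain Cre, receive the inducer and lose a gene they were using. In intact mouse skin, Cdh5-CreERT2 reaches the perineurium around nerve bundles as well as endothelium, because both express VE-cadherin. Losing a receptor in that sheath can change branching. Had these been nerves in a treated mouse, I would need a driver separating the two before crediting vessels.

Here, though, deletion happened in a dish of CD31-positive cells. Perineurial cells lack CD31, so the sort removed them before induction, and the monolayer staining agrees. The neurons are wild type, so neither they nor any cells carried along with them can delete the receptor. Only endothelial cells lost it.

I will do the ordinary analysis. I will count branch points per neuron on coded images, average within each independent preparation, and compare mutants with the identically treated Cre-only cultures, checking that confluence was similar. No additional driver is needed. My conclusion will be that endothelial loss of the receptor increases sensory neurite branching in coculture.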